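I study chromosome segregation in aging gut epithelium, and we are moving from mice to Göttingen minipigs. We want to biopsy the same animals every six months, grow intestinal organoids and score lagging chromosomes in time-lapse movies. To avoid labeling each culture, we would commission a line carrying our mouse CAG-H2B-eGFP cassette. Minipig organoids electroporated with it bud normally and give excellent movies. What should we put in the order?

Scoring lagging chromosomes requires only enough labeled histone to distinguish chromatin from background, and anything beyond that is extra protein the animal must carry for life. In pigs, strong CAG-H2B-eGFP expression can be followed by disabling axonal degeneration at three to five months, despite normal cultures and newborns. You could lose your donors before the first biopsy. Overexpression is suspected but not proven.

Order a Cas9 knock-in of an internal ribosome entry site followed by porcine H2B-eGFP in the ACTB 3′ untranslated region. Specify a circular donor with roughly 1 kb arms and no promoter, added polyadenylation signal, drug marker or intact guide site. Actin's coding sequence, stop codon and polyadenylation signal must be retained. Have the supplier confirm both junctions and a wild-type allele, then clone evenly fluorescent colonies without ranking them by intensity.

Expect about half the CAG signal, which suffices for live imaging. Confirm this in your organoids, and keep the line heterozygous. Evidence of good health covers few animals and only about two years, so record gait throughout your project.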